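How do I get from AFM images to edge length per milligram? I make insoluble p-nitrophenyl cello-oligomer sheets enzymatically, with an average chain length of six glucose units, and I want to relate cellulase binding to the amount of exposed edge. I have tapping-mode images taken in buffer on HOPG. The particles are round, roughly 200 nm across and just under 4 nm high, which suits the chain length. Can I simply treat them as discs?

The apparent shape of these particles depends on their support. Graphite gives soft, round, poorly tracked features, whereas mica gives rigid sheets of nearly the same height, so your plausible thickness cannot validate a perimeter. Reimage before calculating. Spread 60 µL of a 4 mg/mL aqueous suspension on 1 cm² of freshly cleaved mica, air-dry for 16 hours, rinse, and rehydrate in buffer. Trace only isolated sheets. The evidence is limited and drying's effect is unknown, so check that outlines survive rescanning and report edges for mica-bound, dried and rehydrated particles.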